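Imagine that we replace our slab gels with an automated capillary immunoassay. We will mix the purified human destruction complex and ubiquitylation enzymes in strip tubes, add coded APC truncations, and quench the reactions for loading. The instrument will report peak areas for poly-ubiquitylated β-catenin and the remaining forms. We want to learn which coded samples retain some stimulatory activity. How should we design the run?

Begin with the chemistry in the tubes, because the instrument can only report the differences you give it. At full kinase activity, ubiquitylation proceeds without APC, and wild type gives a modest boost at ordinary endpoints. A partly active truncation can then pass for buffer.

So we deliberately slow GSK3. Partial inhibition hurts the reaction most when APC is absent, stretching wild-type stimulation to around sixfold.

Spend your first capillaries on wild type and no APC, each with vehicle and several CHIR-99021 concentrations. At 5 mM ATP and 150 nM AXIN1-kinase complex, use 5 µM and quench at half an hour. Repeat the titration whenever either concentration changes. For a true negative, leave out the AXIN1-kinase complex.

Within the detector's linear range, divide the poly-ubiquitylated area by the total β-catenin area, then compare with no APC. If your vehicle pair is already far apart, you can dispense with the drug. Otherwise, put the chosen dose into the master mix, so that every coded sample and both references receive it.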